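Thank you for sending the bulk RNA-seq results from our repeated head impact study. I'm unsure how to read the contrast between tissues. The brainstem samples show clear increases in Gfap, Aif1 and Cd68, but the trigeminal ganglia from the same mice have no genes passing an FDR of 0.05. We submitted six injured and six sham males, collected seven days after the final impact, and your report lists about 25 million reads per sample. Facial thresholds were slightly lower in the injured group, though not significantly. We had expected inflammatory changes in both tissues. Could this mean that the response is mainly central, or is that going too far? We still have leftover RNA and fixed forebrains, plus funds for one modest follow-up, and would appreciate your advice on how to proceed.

Calling it mainly central goes too far. Your data support a brainstem glial response at day seven, with no detectable change in whole ganglia. Significance in only one tissue doesn't establish a difference between them, and the nonsignificant thresholds leave the link to pain open.

One likely explanation is dilution, since neurons supplying the dura are a small fraction of the ganglion and six mice per group will miss modest changes. The ganglion response may also have peaked earlier, or variable amounts of attached nerve and meninges may have added noise. Your read depth is adequate, so I wouldn't buy more.

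The impacts may also have produced little trigeminal sensitization, so check where they landed. With repeated rotational impacts (CHIMERA), hits about 5 mm forward of bregma can delay righting and raise brain glial markers while leaving facial thresholds near sham. Whether this holds for other devices is uncertain.

Start with the existing data. Check the ganglion PCA, RNA quality and myelin transcripts for outliers or uneven dissection, then run ranked gene set enrichment for inflammatory and nerve injury programs. Look at ganglion Egr1 too, an injury marker that can rise after bregma impacts. Compare fold changes and confidence intervals between tissues, and test a tissue by injury interaction that accounts for paired samples. Tight ganglion intervals around zero would favor a stronger central response, whereas wide ones mean the result is inconclusive.

I would spend the money on one histology cohort, with about six injured and six sham mice at both one to three days and seven days. First ink the tip and check your usual placement on a cadaver. If it lands well forward, prioritize comparing sham, bregma and your current site at equal energy around day seven. Stain ganglia for ATF3 and Iba1, concentrating on the ophthalmic region, and brainstem for Iba1, CD68 and GFAP. Include the trigeminal nucleus caudalis and upper cervical cord, because your signal could instead come from injured white matter tracts. Early ganglion changes would suggest you missed the window. Collect blinded facial thresholds too, though these numbers will only reveal a large effect. If money is tight and placement was sound, keep the early time point.

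If new animals aren't feasible, stain the forebrains for Iba1 and GFAP, including the optic tract and corpus callosum. That shows how widespread the gliosis is, although it cannot settle the ganglion question. Save the leftover RNA for qPCR of any leads from the reanalysis, as repeating the same measurements would add little.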